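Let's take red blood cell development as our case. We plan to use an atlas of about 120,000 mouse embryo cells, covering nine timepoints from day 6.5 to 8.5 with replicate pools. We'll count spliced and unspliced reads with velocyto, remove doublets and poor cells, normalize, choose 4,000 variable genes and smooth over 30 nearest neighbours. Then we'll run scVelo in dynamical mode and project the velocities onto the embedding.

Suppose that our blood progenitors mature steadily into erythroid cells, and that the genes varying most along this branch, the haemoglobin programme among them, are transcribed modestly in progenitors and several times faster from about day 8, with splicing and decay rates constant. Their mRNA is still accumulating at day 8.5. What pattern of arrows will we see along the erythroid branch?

I first ask what an arrow actually responds to. scVelo sees each gene's unspliced and spliced abundance, without using embryo age, and fits a loop with one induction rate followed by repression. During ordinary induction, unspliced RNA rises first and levels off as spliced RNA catches up, giving an arc that bows above the steady-state line. During repression, unspliced RNA falls first, giving an arc that bows below it.

Now I trace these genes. Modest transcription holds progenitors near the origin, approaching a low steady state. Around day 8, transcription jumps and unspliced RNA climbs steeply again, with spliced RNA lagging behind. Across the branch, this gives a shallow stretch followed by an upswing, and sampling ends before the high steady state is reached. The true velocity is positive throughout, but the model has no second induction rate with which to describe it.

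What else would produce that upward-curving shape? A gene switching off would, with cells starting at the top right, losing unspliced RNA quickly and then drifting towards the origin. The model can therefore fit the data well by treating the most mature cells as the starting point and assigning negative velocities. Real repression and this boost can look much the same.

Could well-behaved genes outvote the error? They could if the boosted genes were a minor group, but here these genes dominate variation along the branch and will err together. Smoothing over 30 neighbours and replicating pools will only make the pattern more consistent.

I expect arrows pointing backwards along much of the erythroid branch, from mature cells towards progenitors, especially from about day 8, while early progenitor arrows may be forward or mixed. This would falsely suggest dedifferentiation. I would check direction against embryo stage, identify genes whose unspliced-versus-spliced slope steepens late, and rerun without them or use a model allowing transcription rates to change.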